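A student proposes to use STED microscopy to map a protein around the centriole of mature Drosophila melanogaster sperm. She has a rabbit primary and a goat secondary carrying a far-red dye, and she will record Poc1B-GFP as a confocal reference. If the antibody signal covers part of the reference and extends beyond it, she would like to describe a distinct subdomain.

**What else could produce that pattern?**

The secondary could. Most fluorescent goat and donkey IgGs label the centriolar region of mature fly sperm with no primary, across different dyes, and the signal partly overlaps Poc1B-GFP. Better resolution locates the dye more precisely without revealing what it is bound to.

**Would blank spermatocytes on a no-primary slide exclude this explanation?**

They would not, because a conjugate can spare spermatocyte and early spermatid centrioles yet label mature sperm. She needs mature sperm with secondary alone and with no antibody, both imaged at her STED settings. Signal at the nuclear base only in the former exposes the artifact.

**How should she label the samples for her map?**

She should use an alpaca VHH or chicken IgY secondary, which avoids this background. Clean results are known for a few conjugates used alone, and they do not tell her how bright the full stain will be. She should choose one with a STED-compatible dye, run secondary-only and nonimmune IgG controls on mature sperm, and map the signal that requires her primary.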